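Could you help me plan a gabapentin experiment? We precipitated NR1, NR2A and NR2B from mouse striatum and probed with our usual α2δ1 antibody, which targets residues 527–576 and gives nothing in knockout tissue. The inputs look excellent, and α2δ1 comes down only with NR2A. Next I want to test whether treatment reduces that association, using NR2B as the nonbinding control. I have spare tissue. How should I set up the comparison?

The α2δ1 bound to one subunit can escape an antibody that readily detects it in lysate or with another subunit. Your knockout establishes specificity, but it does not establish that NR2B is a nonbinder. The absent NR1 signal also worries me, as NR2A assembles with NR1.

Start with the spare tissue. Repeat the three pull-downs and share each reduced eluate among blots for the α2 N terminus, δ1 and your current epitope. Put input and IgG precipitate on each, and use gradient gels with 0.2 µm PVDF so that you keep δ1.

If the N-terminal and δ1 signals reliably beat IgG in the NR2B sample, make NR2B a second outcome. Keep it as your negative control only if it precipitates well and all three antibodies find nothing.

Then compare vehicle and gabapentin using unsaturated N-terminal signal, minus IgG background, divided by recovered bait. Confirm any change with δ1.

The evidence behind this caution is narrow, and glycosylation is just a candidate explanation. Comparing your antibody across lanes matched for N-terminal signal will show whether it affects your tissue.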